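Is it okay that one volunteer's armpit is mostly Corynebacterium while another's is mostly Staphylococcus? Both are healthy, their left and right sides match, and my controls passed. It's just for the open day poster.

Yes, that's completely normal. Healthy armpits are commonly dominated by either Corynebacterium or Staphylococcus, and people differ much more from each other than their own left and right sides do. With matching sides and good controls, you can go ahead with the poster.

It makes a nice story for visitors, too. Corynebacterium-rich armpits tend to smell stronger, because these bacteria help turn odourless sweat into smelly compounds, although some staphylococci do that as well. Keep the volunteers anonymous if you mention it.

I'd show four stacked bars, with each person's left and right side together and the minor genera grouped as "other". The caption could read, "Healthy skin comes in different mixes: your armpits match each other, but may not match your neighbour's."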